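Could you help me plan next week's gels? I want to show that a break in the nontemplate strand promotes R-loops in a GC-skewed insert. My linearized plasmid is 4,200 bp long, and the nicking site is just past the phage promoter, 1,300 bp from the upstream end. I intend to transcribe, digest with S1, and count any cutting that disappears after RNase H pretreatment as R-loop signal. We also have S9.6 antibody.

Change that scoring rule, because RNase H may increase your cutting. The displaced strand has a loose end and can fold on itself. If it stays folded after the RNA is destroyed, the template loses its protection without regaining its partner.

First, predict DNA folding downstream of the nick. Stronger folding makes this outcome more plausible, though there is no cutoff. Verify that nicking is nearly complete, and titrate S1 until nicked, untranscribed DNA is barely cut.

Next, prepare nicked and unnicked DNA, with and without transcription. Give each buffer, RNase H, S1, or both enzymes at once. Keep pretreatment only as an extra series with varied delays, since gaps may close and their lifetimes are unknown.

On a native gel, look for a sharp 1,300 bp band and a smear near 2,700–2,800 bp, assuming hybrids of 100–200 nucleotides. These should be strong only in the nicked, transcribed double digest, with plenty of full-length DNA remaining.

Finally, confirm RNA removal by loss of the S9.6 supershift. The evidence covers just one region, so let these controls decide for yours.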